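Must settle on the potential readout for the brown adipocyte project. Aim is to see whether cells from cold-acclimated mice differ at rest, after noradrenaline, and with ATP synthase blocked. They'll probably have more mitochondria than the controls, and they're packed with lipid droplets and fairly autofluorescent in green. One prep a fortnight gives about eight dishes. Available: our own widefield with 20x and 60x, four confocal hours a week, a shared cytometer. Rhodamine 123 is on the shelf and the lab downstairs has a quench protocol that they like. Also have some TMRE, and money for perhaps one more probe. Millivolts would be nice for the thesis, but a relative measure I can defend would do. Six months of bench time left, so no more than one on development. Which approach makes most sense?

I'd use non-quenching TMRE on your widefield. It avoids the green autofluorescence and suits resting comparisons, whereas rhodamine quenching mainly suits acute changes. In quench mode, oligomycin can also dim the mitochondria themselves and mimic hyperpolarisation, though this may not apply to adipocytes.

- Equilibrate in 10 nM for 45 minutes at 37°C and keep it in every solution.
- At 60x, measure mitochondrial intensity relative to nuclear intensity, subtracting background and excluding droplets. This reduces bias from mitochondrial abundance and plasma membrane potential.
- Record baseline, oligomycin (2 µM), noradrenaline (1 µM), then FCCP (5 to 10 µM, more with BSA). Give half the dishes noradrenaline first.
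- Run both groups together where possible, counting mice as replicates.

Spend two preps validating, including on the confocal, and move there if haze swamps the nuclear signal. Buy a plasma membrane potential indicator, since noradrenaline changes that too. Skip millivolt calibration (too slow) and cytometry (fragile cells).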